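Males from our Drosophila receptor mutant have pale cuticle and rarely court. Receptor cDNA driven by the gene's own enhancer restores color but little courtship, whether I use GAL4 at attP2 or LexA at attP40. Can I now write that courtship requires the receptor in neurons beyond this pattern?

Not yet. The enhancer fragment could itself suppress courtship while allowing color to recover, and it accompanied you through both changes of activator and site. Measure courtship in receptor-normal males carrying each driver without any effector, matching the rescue copy number, against driver-free males of the same background. If carriers court poorly, your failed rescues are uninformative about location. Then rescue using an unrelated enhancer with verified overlap and no effect alone, leaving the original fragment out. Restored courtship would undercut your claim, whereas harmless original drivers would make missing neurons more credible.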